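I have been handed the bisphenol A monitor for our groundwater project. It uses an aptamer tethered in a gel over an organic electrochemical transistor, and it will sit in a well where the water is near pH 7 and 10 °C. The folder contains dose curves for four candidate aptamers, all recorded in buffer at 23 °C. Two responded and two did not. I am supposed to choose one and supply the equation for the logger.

What would produce a signal down there? Bisphenol A is essentially neutral at that pH, so I am relying on binding to rearrange the charged DNA. Cooling could fold the free aptamer into its binding shape, leaving nothing to detect, or change which way the layer moves. My bench winner might go quiet or read backwards, and a fresh zero in the well would not help. All four candidates therefore stay in.

I will run them in filtered well water at 7, 10, 13, 18 and 23 °C, beside a nonbinding strand. Each run needs a settled baseline and rising doses, about 15 minutes apiece, in triplicate. I will compare amplitudes only within a device.

I want a reproducible response at 10 °C that keeps its direction a few degrees either side. Up or down is equally acceptable. I will fit the signed change at 10 °C to S = Smax·c/(K + c), and give the logger c = K·S/(Smax − S) for use below saturation.

The evidence for reversal is narrow and concerns cortisol aptamers, so only these runs can tell me whether mine do it.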